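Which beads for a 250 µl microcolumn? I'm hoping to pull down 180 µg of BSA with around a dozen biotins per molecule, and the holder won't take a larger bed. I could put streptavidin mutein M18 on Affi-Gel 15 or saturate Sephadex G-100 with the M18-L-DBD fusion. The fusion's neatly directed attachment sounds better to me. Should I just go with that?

A quick pick based on orientation would leave about a third of your BSA unbound. What counts is how many tetramers the gel carries times how many targets each captures. The fusion saturates Sephadex at only about 5 nmol/ml, so your bed would hold around 125 µg. Randomly coupled M18 is packed more densely and holds about double that, roughly 250 µg. Amine-couple 250 µg of M18 to your 250 µl of Affi-Gel 15, which is 1 mg per ml, and put the whole 180 µg on that.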